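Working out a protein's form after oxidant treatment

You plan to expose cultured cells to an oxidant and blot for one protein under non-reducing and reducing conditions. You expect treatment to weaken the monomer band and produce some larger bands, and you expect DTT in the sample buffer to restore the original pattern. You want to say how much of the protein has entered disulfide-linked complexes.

Add up each lane before interpreting monomer loss. If the upper bands gain what the monomer loses and the total equals that of the reduced sample, use ordinary densitometry. If even strongly reduced lysate lacks the band, investigate extraction, expression or degradation.

If signal is missing only without reduction, do not assign it to the upper bands. In human melanocytes briefly exposed to peroxide, MITF's monomer band almost vanishes, yet most protein detected by reducing the finished lane ran at or near monomer size. DTT in the sample buffer cannot reveal this, because it removes size differences before the run. For any protein with missing signal, separate first and reduce afterwards on a diagonal gel.

1. Block free thiols with 100 mM N-ethylmaleimide for 5 minutes before lysing the cells.
2. Run 30 µg of unreduced protein on a 4–12% gel at 60 V.
3. Cut out the lane and incubate it in 400 µL of 500 mM DTT for 15 minutes at 65 °C. Keep the DTT strong, since in practice detection can need 250–500 mM.
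4. Set the strip across another gel, cover it with reducing buffer, run at 80 V and blot.
5. Find monomer on the diagonal and protein released from complexes below it.

To test for overlooked monomer, load treated and untreated lysates on both halves of one non-reducing gel. After the run, soak one half in DTT as above and the other identically without DTT. Blot and image them together, avoiding saturation. A higher treated-to-untreated monomer ratio with DTT means monomer was missed, though it does not say why. If the ratio remains low, the soak may have failed, so inspect the well and larger species without assigning proportions.

Large complexes may pass into or out of gels poorly, and these spots have no independent calibration. Report which species contain the protein, and omit percentages of the total.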